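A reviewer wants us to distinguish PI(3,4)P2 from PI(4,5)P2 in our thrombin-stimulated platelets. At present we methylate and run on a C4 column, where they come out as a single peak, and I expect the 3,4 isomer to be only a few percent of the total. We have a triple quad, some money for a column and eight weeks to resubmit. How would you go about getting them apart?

I would keep the methylation and buy a polysaccharide chiral column. Chiralpak IC-3 has been used to resolve methylated phosphoinositide regioisomers, notably by the Sasaki group. Follow their published conditions, using methanol/acetonitrile with ammonium acetate, and retune for ammonium adducts if necessary. Concentrate on 38:4, the main platelet species.

Order standards of all three PIP2 isomers with the column. Spend the first two weeks testing PI(3,4)P2 at 1, 3 and 10% of PI(4,5)P2, then spiking platelet extract, because a convincing 1:1 separation can disappear at your ratio. If you get a shoulder, inject less and flatten the gradient. Quantify against 17:0/20:4 standards of each isomer, added before extraction.

Compare resting platelets with thrombin stimulation, with and without 100 nM wortmannin, which should largely prevent the PI(3,4)P2 rise. Include a stirred sample at 5 to 10 minutes, since much of it accumulates late with aggregation.

If separation is inadequate by week three, send samples to a lab running the Babraham ozonolysis method, which shortens the acyl chains so that the isomers resolve by reversed phase. Contact them now and freeze spare quenched pellets. Alternatively, if you have radioisotope facilities, phosphorus-32 labelling, deacylation and anion exchange HPLC is well established in platelets.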